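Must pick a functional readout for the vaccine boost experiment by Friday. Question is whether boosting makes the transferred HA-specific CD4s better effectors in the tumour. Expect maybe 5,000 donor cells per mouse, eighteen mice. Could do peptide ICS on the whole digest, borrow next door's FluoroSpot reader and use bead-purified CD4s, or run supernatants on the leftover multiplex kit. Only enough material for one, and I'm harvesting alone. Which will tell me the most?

Go with peptide ICS on the whole digest. It is the only option that identifies donor cells directly, so it separates better effectors from simply more of them. FluoroSpot loses cells during purification and includes host responders, while supernatants mix everything the digest secretes.

1. Harvest in batches balanced across groups, weigh the tumours, and keep them cold so stimulations start together.
2. Set aside 10% of each digest for bead-based donor counts.
3. Stimulate two thirds of the remainder with about 5 µg/ml HA peptide, leaving one third unstimulated. Use roughly two million cells per well, and add congenically distinct splenocytes so presentation is not limiting.
4. Add brefeldin A after one hour and continue for four more.
5. Stain for viability, CD3, CD4, CD8 and the congenic marker, then fix and refrigerate. Stain for IFN-γ, TNF, IL-2 and granzyme B the next morning.
6. Gate congenic, CD8-negative T cells without requiring CD4. Activated donors can become CD4-negative in tumours, with more granzyme and less cytokine co-production, so excluding them could skew your comparison. Check whether yours do in the unstimulated wells, since restimulation itself lowers CD4.

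Acquire the entire sample. Even with substantial losses, you should get several hundred to a thousand stimulated donor events, enough for major populations but not rare Boolean subsets. Choose one primary endpoint now, such as the background-subtracted percentage of all donors making both IFN-γ and TNF, and report responders per gram and granzyme B alongside it.

Eighteen tumours is a long day alone, so if you can, stagger the experiment into two balanced sets of nine with the same interval from boost to harvest.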